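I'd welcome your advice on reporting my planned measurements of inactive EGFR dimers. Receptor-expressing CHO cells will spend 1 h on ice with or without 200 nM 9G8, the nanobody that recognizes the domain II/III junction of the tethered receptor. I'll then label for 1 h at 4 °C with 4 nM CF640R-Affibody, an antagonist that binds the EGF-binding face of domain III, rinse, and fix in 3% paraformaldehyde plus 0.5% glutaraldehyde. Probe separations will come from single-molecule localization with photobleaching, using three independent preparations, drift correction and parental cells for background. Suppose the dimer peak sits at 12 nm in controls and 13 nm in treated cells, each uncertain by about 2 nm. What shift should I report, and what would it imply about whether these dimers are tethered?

I picture a receptor spending its first hour on ice, with trafficking stopped and 9G8 binding whenever the tethered shape is available. If it is already tethered, little changes. If it is held extended in a dimer, it must rearrange before 9G8 can trap it, and the cold may slow that. Either history could leave the separation unchanged.

Next comes an hour with Affibody. I wonder about competition, but the stated epitopes are distinct, and reduced labelling would mainly cost me measurable pairs. Dissociation matters more if the labelling solution lacks 9G8, since a bound half-life of thirty minutes would leave only a quarter at fixation. Cold should slow that loss, but I would keep 200 nM 9G8 present during labelling and fix promptly after rinsing.

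Even with full occupancy, I have a difference of 1 nm with an uncertainty of about 2.8 nm, combining independent errors in quadrature. If those are standard errors, a shift would need to approach 6 nm to be convincing. A real rearrangement could move the two domain III probes less than that.

I would report +1 ± 3 nm, meaning no detectable shift in these chilled, fixed cells. That is compatible with dimers that are already tethered, but it does not establish tethering or exclude an extended form. A stronger claim would need evidence that 9G8 occupies the dimers themselves, plus a tether-disrupting control showing that this separation responds to conformation.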